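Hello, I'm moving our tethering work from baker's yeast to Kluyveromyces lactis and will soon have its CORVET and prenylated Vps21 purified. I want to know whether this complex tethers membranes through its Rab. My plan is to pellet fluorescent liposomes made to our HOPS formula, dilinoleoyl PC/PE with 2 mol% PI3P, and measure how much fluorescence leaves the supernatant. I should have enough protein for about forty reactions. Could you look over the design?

I would change the liposomes before spending any protein. Baker's yeast CORVET needs high PI3P and a suitable lipid background, whereas HOPS is far more tolerant. On your formula, even active baker's yeast CORVET would be expected to look inactive. This requirement isn't established for K. lactis, but it is sensible to allow for it.

First, make your main batch with 10 mol% PI3P. For the baker's yeast complex that works better than 1 or 5 mol%, although it isn't an exact optimum.

Second, complete the mixture, in mol%, with 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 8 ergosterol, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE. This matters as much as the PI3P. Baker's yeast CORVET fails on simple PC/PE and on a palmitoyl-oleoyl version even when PI3P is high. Which extra lipids are essential is unsettled, so include them all.

Third, prepare 100 nm liposomes bearing one GTP-loaded Vps21 per 1,000 lipids. Give 0.17 mM lipid and 100 nM CORVET 10 minutes at 27 °C before spinning.

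Fourth, run tubes with buffer in place of CORVET, and tubes with CORVET but no Vps21. Rab-dependent tethering must exceed both.

Fifth, if you would like to stay at 2 mol%, compare it with 10 mol% in the full background, raising PC to 45.6 mol% for the lower level. Use one protein preparation, with replicates and both controls at each level. That tells you whether extra PI3P helps your complex, though it cannot tell you why.

If neither level works, check lipid quality, Vps21 loading and complex integrity, bearing in mind that this species may prefer other conditions. If both tether equally and clearly above controls, keep 2 mol% in the full background. If 10 mol% is clearly better, or you skip the comparison, use 10 mol%.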